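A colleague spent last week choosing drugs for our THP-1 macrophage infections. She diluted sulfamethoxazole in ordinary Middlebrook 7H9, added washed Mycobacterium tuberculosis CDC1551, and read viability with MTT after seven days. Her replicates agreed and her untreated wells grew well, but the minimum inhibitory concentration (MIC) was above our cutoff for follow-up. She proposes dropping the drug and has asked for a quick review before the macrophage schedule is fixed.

An MIC like this comes from bacteria growing without vitamin B12, which 7H9 lacks. CDC1551 has a truncated MetH, the B12-dependent methionine synthase, so it recycles methylfolate through the backup enzyme MetE. Host cells appear to supply B12, which represses MetE. Folate is then thought to become trapped in its methylated form, and sulfonamide susceptibility rises sharply. Her plates may therefore badly understate intracellular activity.

She should repeat the assay with CDC1551 and MetH-intact H37Rv, each in plain medium, with B12, and with B12 plus 1 mM L-methionine. She can start at 1 µM light-protected cyanocobalamin and increase it until the MIC settles. Every condition needs a growing drug-free control, since B12 alone can starve CDC1551 of methionine.

Dividing the MIC without B12 by the MIC with it should give a large ratio only for CDC1551. A shift that survives methionine argues against simple starvation.

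The drug should stay on the schedule until she has colony counts from treated and untreated macrophages at 0 and 72 hours. Any general claim also requires activity against H37Rv.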